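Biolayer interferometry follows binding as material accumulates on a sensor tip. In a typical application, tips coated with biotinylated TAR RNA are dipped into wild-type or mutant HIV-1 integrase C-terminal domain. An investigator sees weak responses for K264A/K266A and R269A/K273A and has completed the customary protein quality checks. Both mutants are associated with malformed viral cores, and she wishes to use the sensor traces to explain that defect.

A sensor reports only on the partner attached to it. The integrase residues that contact TAR also bind the host protein INI1/SMARCB1, and both double mutants weaken the two interactions comparably. This is a property of the protein, so it holds on any instrument. Folding, oligomerisation, catalysis and LEDGF tests remain necessary, but they cannot expose it. The experiment needs a second set of tips carrying INI1.

First, prepare His-SUMO-INI1(183–304) and capture it on suitable sensors. Residues 183–265 alone bind poorly, although they contain the interacting Rpt1 domain.

Second, titrate the wild-type domain against both sensor types and choose subsaturating concentrations. Keep NaCl near 100 mM. At 500 mM, RNA binding weakens while INI1 binding persists, distorting the comparison.

Third, measure the mutants with matched sensor loading and timing. Use RNA-free and tag-only tips for background, and calculate for each partner:

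retained binding = (mutant − background)/(wild type − background)

Verify the setup with W235F, which should bind both surfaces, and W235E, which should bind neither appreciably.

Fourth, premix wild-type domain with increasing free TAR before exposing it to INI1 tips, and perform the reverse experiment. Fit four-parameter curves. Each partner should compete with the other, whereas an unrelated stem-loop should do little. The IC50 values depend on the format and are not dissociation constants.

Fifth, confirm the findings by pull-down with full-length integrase, particularly for K264A/K266A, whose INI1 defect is established only for the isolated domain. INI1 immunoblots of equal amounts of inactivated virions can later address incorporation.

A mutant is RNA-selective only when its TAR response falls and its INI1 response stays near wild type, judged against replicates and W235F. Both double mutants should be expected to fail. Their malformed cores then implicate the shared surface, and assigning the defect to RNA requires a mutant that separates the functions or independent evidence.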